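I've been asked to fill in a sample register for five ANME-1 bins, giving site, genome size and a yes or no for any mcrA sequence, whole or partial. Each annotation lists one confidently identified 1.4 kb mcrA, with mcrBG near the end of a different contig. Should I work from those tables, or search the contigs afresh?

These tables show only what the gene caller could recognise, and incomplete forms can slip past it. The layout is familiar, too. In ANME-1, the short gene may be a second copy between integrases, while a piece of the operon's mcrA sits unannotated after mcrG. That could well be true of all five bins.

To mislead me, though, the omission would have to change an entry. It lowers copy counts and obscures gene order, and the register asks for neither. Every bin already has a qualifying sequence, so finding another would leave each yes as a yes.

I'll use the annotation tables and mark all five positive for mcrA sequence.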